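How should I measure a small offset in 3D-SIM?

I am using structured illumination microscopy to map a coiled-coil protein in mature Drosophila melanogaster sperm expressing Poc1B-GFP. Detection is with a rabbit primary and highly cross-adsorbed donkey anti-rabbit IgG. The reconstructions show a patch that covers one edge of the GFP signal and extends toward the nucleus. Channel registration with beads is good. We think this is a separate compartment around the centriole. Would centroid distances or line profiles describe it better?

The donkey IgG is what stands out, given that your patch sits at the nuclear base of mature fly sperm. Most donkey and goat secondaries bind there with no primary at all, partly overlapping the centriole just as you describe. Higher resolution only locates that bound antibody more precisely, and cross-adsorption is no guarantee against it. Either measurement could be describing your secondary.

I would rebuild the staining before fitting anything.

1. Get an anti-rabbit alpaca VHH with a dye suited to SIM. Chicken IgY anti-rabbit is another option. Changing the fluorophore or moving to goat is unlikely to help. Nobody knows the mechanism, so do not count on serum blocks, Fab fragments or shorter incubations either.
2. Prepare fixed, blocked seminal vesicle squashes in three sets, receiving your primary, no primary, or nonimmune rabbit IgG at the same concentration. The last set asks whether rabbit IgG itself sticks.
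3. Leave the new conjugate on all sets overnight at 4 °C. Wash for five minutes, three times, in PBS plus 0.1% Triton X-100, follow with three PBS washes, add DNA stain and mount.
4. Acquire and reconstruct everything identically, with the same display scale, and look at the raw frames too. Both controls must be dark at the base of mature nuclei. If they are not, change the dilution or reagent. Clean spermatocytes or early spermatids tell you nothing about this background.
5. If the patch persists, verify it in sperm lacking your protein, or with a fluorescent fusion in a second color.

Only a handful of VHH and IgY conjugates have been checked, on methanol-fixed material, so step 4 is your real assurance. Once it passes, use three-dimensional centroid distances for the offset and line profiles for the shape, taking both from the new images only.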